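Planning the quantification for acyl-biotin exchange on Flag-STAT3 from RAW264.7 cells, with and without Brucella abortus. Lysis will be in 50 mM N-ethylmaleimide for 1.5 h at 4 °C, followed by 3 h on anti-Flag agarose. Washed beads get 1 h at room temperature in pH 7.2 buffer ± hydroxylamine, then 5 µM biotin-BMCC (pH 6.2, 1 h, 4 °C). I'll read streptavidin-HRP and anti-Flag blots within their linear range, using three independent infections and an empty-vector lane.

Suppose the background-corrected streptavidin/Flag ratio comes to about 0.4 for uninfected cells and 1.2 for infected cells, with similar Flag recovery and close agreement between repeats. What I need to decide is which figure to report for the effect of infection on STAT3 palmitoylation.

The streptavidin signal represents palmitoylation only insofar as it depends on hydroxylamine cleaving thioesters. Biotin-BMCC could also label cysteines that escaped blocking, or stick to STAT3 nonspecifically. However, 50 mM N-ethylmaleimide is a large excess, and brief, cold labelling with 5 µM reagent at pH 6.2 strongly favours thiols over amines. Any residual labelling will also appear in the matched minus-hydroxylamine lane, while the empty-vector lane reveals unrelated bands.

For such labelling to create the whole effect, infection would have to add 0.8 units of it, twice the entire uninfected signal. That would be conspicuous without hydroxylamine and is unlikely after this blocking. Equal residual background in both conditions would instead make the fold change too small. The correction should therefore subtract each sample's Flag-normalised minus-hydroxylamine signal. Similar Flag recovery and linear detection then make the ratios directly comparable.

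The figure to report is an approximately threefold increase in Flag-STAT3 palmitoylation with infection (1.2/0.4), measured as hydroxylamine-dependent biotin signal per unit Flag. It should be calculated for each infection and shown with its spread and the minus-hydroxylamine lanes. The values 0.4 and 1.2 are arbitrary units and do not give the fraction of STAT3 modified.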